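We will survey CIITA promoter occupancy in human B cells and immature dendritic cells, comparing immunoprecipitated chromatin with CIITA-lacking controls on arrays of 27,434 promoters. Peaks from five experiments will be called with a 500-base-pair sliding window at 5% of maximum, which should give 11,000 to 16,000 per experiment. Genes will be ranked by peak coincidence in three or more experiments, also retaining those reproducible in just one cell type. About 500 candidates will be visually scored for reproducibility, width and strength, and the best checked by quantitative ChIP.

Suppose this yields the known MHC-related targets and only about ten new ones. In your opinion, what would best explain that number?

My first thought is that ChIP works best for proteins that touch DNA, whereas CIITA is recruited through RFX, CREB and NF-Y. Could indirect crosslinking hide most of its sites? The known targets rely on the same indirect attachment, so recovering them shows that the capture works, although faint or transient binding could escape.

Next I wonder whether the filtering and visual scoring discard real targets. With 11,000 to 16,000 peaks per experiment, the threshold is very permissive, and the coincidence rule even retains sites confined to one cell type. Choosing only the best candidates could lose a few weak sites. To conceal hundreds, though, it would have to reject nearly all new targets while keeping the known ones, which seems unlikely at comparable occupancy. Quantitative ChIP on some lower-ranked candidates would show whether confirmations dry up as I expect.

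I think the best explanation is that CIITA really has very few targets. Its recruitment requires a complex assembled on the S, X, X2 and Y boxes in a constrained order and spacing, which few promoters offer. I would read the ten as a nearly complete set of additional robustly bound promoters in these cells, leaving distal sites outside the array untested.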